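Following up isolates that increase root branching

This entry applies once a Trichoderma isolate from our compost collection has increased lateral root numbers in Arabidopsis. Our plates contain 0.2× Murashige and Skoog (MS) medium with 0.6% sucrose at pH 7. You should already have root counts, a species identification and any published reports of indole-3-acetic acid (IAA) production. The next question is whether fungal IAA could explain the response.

1. Culture each isolate for 48 hours in both liquid plate medium and potato dextrose broth. This pairing matters most, because established producers can stimulate roots on MS without making detectable IAA in it.
2. Transfer mycelium to fresh medium with or without 10 mM tryptophan for 48 hours to test precursor dependence. Keep uninoculated controls to reveal background.
3. Extract 30 mL of filtrate at pH 3 with 15 mL of ethyl acetate, dry, and redissolve in 50 µL. Work in darkness to protect IAA.
4. Separate 5 µL beside standards on silica in hexane, ethyl acetate, isopropanol and acetic acid (40:20:5:1). Apply van Urk and Salkowski reagents (1:3) and heat for seven minutes at 90°C to reveal indoles.
5. Score probable IAA only when position and colour match and tryptophan intensifies the spot, since other metabolites co-migrate.
6. Treat DR5::GUS seedlings with extracts, solvent or IAA for 24 hours and stain, since spots do not establish activity.
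7. Record broth-only positives as "production unsupported in plant medium". Traces and root-induced production remain possible.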